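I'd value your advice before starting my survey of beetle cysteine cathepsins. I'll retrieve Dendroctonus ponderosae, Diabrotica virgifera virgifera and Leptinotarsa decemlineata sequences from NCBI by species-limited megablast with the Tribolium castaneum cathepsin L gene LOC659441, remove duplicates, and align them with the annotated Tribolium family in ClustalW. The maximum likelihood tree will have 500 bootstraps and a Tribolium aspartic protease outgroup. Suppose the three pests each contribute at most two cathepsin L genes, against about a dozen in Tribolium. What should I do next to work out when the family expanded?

At face value, a dozen genes in Tribolium against one or two in each pest suggests an expansion on the Tribolium lineage after it split from the ancestor of weevils and leaf beetles. The next step would then be to reconcile the gene tree with the species tree.

But would your search have found the other genes if they were there? The Tribolium count comes from annotation, while the pest counts come from one nucleotide query. Megablast is built for nearly identical sequences and by default needs an exact 28-base match to start an alignment. These lineages separated very roughly 200 million years ago, ample time for synonymous changes to break up such matches. You would miss most paralogues, and a different query could return a different handful. One or two hits is what I'd expect even from a large family, and these leaf beetles rely heavily on cysteine proteases for digestion, so large families are likely.

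I'd therefore redo the retrieval first. Use all the Tribolium cathepsin L proteins in BLASTP against each proteome and TBLASTN against each genome, backed by a search with the peptidase C1 profile. Collapse isoforms by locus, align the proteins, and root with cathepsin B, since aspartic proteases aren't homologous to this family. Reconciliation can then place the duplications before or after each species split.

As it stands, the low counts would most likely reflect the search, and wouldn't establish a Tribolium-specific expansion to date.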